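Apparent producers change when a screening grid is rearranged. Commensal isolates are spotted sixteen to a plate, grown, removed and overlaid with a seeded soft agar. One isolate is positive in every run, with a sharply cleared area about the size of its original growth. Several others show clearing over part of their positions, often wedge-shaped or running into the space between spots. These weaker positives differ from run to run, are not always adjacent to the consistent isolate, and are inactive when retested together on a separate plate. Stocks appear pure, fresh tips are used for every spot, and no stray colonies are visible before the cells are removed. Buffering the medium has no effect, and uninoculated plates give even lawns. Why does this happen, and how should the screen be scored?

Most likely there is one real producer, and pouring the overlay spreads its inhibitor. Its activity barely extends beyond its own growth, suggesting poor diffusion. Such material can stay on the surface, where molten agar can apparently sweep it into streaks and detached patches several positions away. Whichever isolates lie beneath look positive, despite fresh tips and pure stocks.

To check, grow that isolate with the other fifteen positions empty, then remove and overlay, keeping the wiping direction fixed but varying the pouring direction between replicates. Alongside it, run a full grid without that isolate. Clearing at empty positions, with none on the grid, identifies the source. Streaks that follow the pour support movement by the overlay. If they follow the wiping, suspect smeared inhibitor or cells. Culturing from a wedge can show whether live producer was transferred, and phage would give individual plaques on dilution.

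For the next screen, mark the footprints and pouring point, kill residual cells with chloroform vapour, air thoroughly and pour gently without swirling. If wiping is responsible, kill the spots in place or grow each on its own membrane disc and lift it with sterile forceps. Inhibitor may still travel, even with wider spacing.

Record footprint clearing, connected streaks and detached patches separately. Score an isolate as positive when clearing at its footprint follows it through rearranged grids and recurs alone on its own plate, even if the shape varies. Don't credit detached patches to the nearest spot. Mark isolates overlapped by a wedge or patch as unresolved and retest them one per plate, alongside a producer-free control. For now, count one producer, with those that failed retesting negative under these conditions.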